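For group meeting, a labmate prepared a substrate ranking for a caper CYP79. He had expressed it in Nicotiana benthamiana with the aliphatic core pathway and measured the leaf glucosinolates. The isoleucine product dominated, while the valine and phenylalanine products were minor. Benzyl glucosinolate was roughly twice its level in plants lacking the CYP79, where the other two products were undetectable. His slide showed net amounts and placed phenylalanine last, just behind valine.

The last two places are not established. Taking net amounts halved the benzyl value and left the valine product untouched. Yet host benzyl production can cease in the presence of an active CYP79, so the discarded half may belong to the enzyme. Restoring it could reverse the order.

He should plot the original measurements with detection limits. Any attributed amount should span max(0, M − B) to M, using the candidate mean M and no-CYP79 mean B. Here that means half to all of the benzyl signal, apart from sampling error and assuming no boost to host output. Overlapping ranges should stay unranked.

Next he should repeat with the same downstream genes and strain doses, adding CYP79D2 as an active control that does not use phenylalanine, and display all products for both controls. Suppression has little evidence behind it so far, but lower benzyl with CYP79D2 would demonstrate it here. That value is not a new blank.

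A significant benzyl excess still supports phenylalanine use. Ranking must also await the aromatic core pathway, which may reorder the products.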